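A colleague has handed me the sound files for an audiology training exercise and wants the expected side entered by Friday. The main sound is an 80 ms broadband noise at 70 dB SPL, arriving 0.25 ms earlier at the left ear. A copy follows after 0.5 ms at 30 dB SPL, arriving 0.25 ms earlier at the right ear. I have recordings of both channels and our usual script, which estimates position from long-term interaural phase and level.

These recordings arise from two pressure waveforms adding at each ear, reinforcing at some frequencies and canceling at others. If their strengths were equal, I would expect deep notches and large level differences. Those pull toward the lag when they agree across frequency, as when the delay equals the interaural time difference. When they alternate, the lead wins despite neutral long-term phase, plausibly because listeners emphasize rising envelopes within each band. Our script could then mislead me.

But this copy is 40 dB weaker, so its amplitude is one hundredth of the original's. Each ear's gain stays between 0.99 and 1.01, which keeps the resulting level differences below 0.2 dB. The phase barely changes either. There is no substantial conflict between cues, and weighting envelope rises would add nothing useful.

I will run the usual script, check that the levels are nearly equal and that low-frequency phase gives a left-ear advance of about 0.25 ms, and enter "left."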